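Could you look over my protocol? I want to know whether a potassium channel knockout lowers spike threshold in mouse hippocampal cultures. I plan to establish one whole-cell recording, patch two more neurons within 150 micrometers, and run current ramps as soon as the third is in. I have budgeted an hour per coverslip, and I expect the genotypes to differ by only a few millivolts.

Put a 10-minute pause between the third seal and the first ramp. In dense rat cortical cultures at room temperature, approaching a neuron under pressure and indenting it mechanically triggers a calcium plateau that reaches about a third of its neighbors. Their thresholds briefly fall by about 2 mV, which is comparable to the difference you are seeking. Treat the same disturbance as possible in your mouse cultures. Immediate ramps could mix a genotype effect with a response to your last pipette, and input resistance would be no safeguard, since it shows no clear change in affected rat neurons.

For each cell, approach, indent, release the pressure and seal with weak suction. Write down the seal time, and reject cells with membrane injury or premature break-in. Count from the latest seal, including that of any replacement cell.

Waiting brings the rat neighbors back to about baseline, and it fits easily within your hour. For both genotypes, start the ramps 10 minutes after the final seal.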